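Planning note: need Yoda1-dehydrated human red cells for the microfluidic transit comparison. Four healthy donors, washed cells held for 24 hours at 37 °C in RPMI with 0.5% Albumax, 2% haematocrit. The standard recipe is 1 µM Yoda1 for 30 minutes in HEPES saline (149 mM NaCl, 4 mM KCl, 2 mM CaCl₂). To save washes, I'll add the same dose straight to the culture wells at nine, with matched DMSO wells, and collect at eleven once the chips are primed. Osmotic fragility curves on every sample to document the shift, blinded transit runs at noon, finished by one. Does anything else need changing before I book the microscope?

The washes you would save also remove the Albumax, and that matters for the dose. Yoda1 is very hydrophobic, and the standard 1 µM applies to protein-free saline. Albumax at 0.5% is 5 grams per litre of lipid-rich albumin, roughly 75 µM, so your wells would contain about seventy-five albumin molecules for every molecule of drug. I can't give an exact free concentration, but binding could readily lower it enough that Piezo1 is only weakly activated.

The medium works against you in a second way. Dehydration depends on calcium entering through Piezo1 and opening the Gardos channel, after which potassium, chloride and water leave. RPMI contains about 0.4 mM calcium, a fifth of what the recipe supplies. That might suffice with strong channel activation, but it compounds a low free dose. Its potassium, at about 5 mM, is no obstacle, since the outward gradient remains steep.

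Two hours of exposure instead of thirty minutes won't reliably compensate. Albumin binding persists, and the cells' calcium pump can keep up with a small influx, so you could get little shrinkage or a response in only some cells. Matched DMSO wells account for the solvent, and the fragility curves would expose a failed treatment, but only after you had spent the four donors' samples and primed the chips. Raising the dose in the wells might work, although finding the right concentration would take longer than washing. The 24-hour hold concerns me less, because the cells have glucose and both arms share it.

So change the treatment step, then book the microscope. At about ten, wash both treated and vehicle arms out of the culture medium into the albumin-free HEPES saline with 2 mM calcium, and at half past give 1 µM Yoda1 or DMSO for the standard thirty minutes. You can still collect at eleven, run the fragility curves as planned and start the blinded transits at noon.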